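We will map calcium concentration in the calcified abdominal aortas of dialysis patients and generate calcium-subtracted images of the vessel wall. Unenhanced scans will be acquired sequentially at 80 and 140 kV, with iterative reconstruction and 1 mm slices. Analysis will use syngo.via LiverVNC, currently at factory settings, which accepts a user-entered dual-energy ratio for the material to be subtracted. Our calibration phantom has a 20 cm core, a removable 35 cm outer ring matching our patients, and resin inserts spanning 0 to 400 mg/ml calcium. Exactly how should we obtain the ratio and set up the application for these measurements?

The ratio you need describes how added calcium moves a voxel on a plot of 80 kV against 140 kV attenuation. Resin has its own attenuation at zero calcium, so dividing the two CT numbers of one insert would bias it, whereas a slope across the inserts avoids that. Beam hardening changes this slope with body size, which argues for using your 35 cm ring.

But LiverVNC was built for iodine, and entering another ratio does not change everything else it assumes. As I understand the application, its default beam hardening correction adjusts the decomposition for patient size according to iodine's behaviour. Your ratio would already include the hardening of a patient-sized object, so leaving that correction on risks a second, inappropriate adjustment, with residual calcium or oversubtracted wall. I am fairly confident of this, although the option's label may vary by version. The concentration readout is also scaled for iodine and cannot be read directly as calcium.

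Iterative reconstruction should barely affect mean insert values if the settings match, and there is no contrast agent to confuse with calcium. Movement between sequential scans can disturb plaque edges, but the calcified abdominal aorta moves relatively little, so ordinary registration should suffice.

I would therefore scan the phantom with the ring on, centred, using the exact patient protocol and kernel. Measure mean CT numbers well inside each insert, regress the 80 kV values on the 140 kV values with a free intercept, and enter that slope as the ratio. Keep the soft tissue and fat reference points, and switch the iodine beam hardening correction off for both phantom and patients. Then process the phantom with those saved settings and regress the overlay values on known concentration to obtain your conversion to mg/ml calcium. Before analysing patients, confirm that the subtracted inserts all match the calcium-free insert, with no trend up to 400 mg/ml.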